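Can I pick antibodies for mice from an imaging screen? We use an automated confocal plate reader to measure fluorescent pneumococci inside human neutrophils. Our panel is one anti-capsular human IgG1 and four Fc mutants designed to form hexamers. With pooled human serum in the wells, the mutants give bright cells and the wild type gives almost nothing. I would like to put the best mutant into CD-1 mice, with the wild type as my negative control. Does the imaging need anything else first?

Best answer: It needs wells containing CD-1 serum. Whatever instrument reads the plate, uptake depends on the complement supplied. A wild-type human IgG1 can look almost dead in human serum yet drive phagocytosis in mouse serum and protect mice. Your screen may exaggerate the mutant's lead, and your negative control may work.

1. Run 2.5% CD-1 serum beside 2.5% pooled human serum depleted of IgG and IgM. Keep your human neutrophils. Despite its weak reputation, mouse complement supports their uptake at this concentration. Use more only if a positive control barely clears background.
2. In both sera, include no antibody, an irrelevant IgG1, and each candidate with serum heated at 56°C for 30 minutes. Complement-dependent uptake should disappear.
3. Confirm equal binding, then dilute every antibody twofold from about 8 µg/mL. Opsonize fluorescent bacteria, ideally your challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria, shake for 30 minutes, and fix.
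4. Check in your optical sections that the bacteria are inside, and plot raw mean fluorescence per neutrophil. Turn off any normalization to the wild type, which would conceal its change between sera.
5. For each serum, divide the wild-type concentration by the mutant concentration giving equal uptake. If the wild type never gets there, report a lower bound.
6. Choose from the mouse curves, favoring antibodies that also work in human serum, and confirm finalists in 5% normal human serum. If the lead shrinks in mouse serum, plan for a smaller effect in animals.
7. Give mice the wild type at the mutant's dose and about three times higher, and use the irrelevant IgG1 as your negative control. Follow bacteremia and survival, because early lung counts can miss differences. Analyze the sexes separately.

Expect a narrower gap, with the mutant probably still ahead. The evidence comes from one antibody family, and mouse serum is not a validated predictor of protective dose, so those extra parent groups are your check.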